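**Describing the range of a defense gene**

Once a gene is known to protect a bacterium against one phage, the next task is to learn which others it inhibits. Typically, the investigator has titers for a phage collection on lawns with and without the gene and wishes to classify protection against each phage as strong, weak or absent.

Most investigators first compare plaque counts. However, phages producing fewer progeny may still form plaques, so even consistent counts can understate defense. Before classifying, also measure every phage's multiplication in liquid. Infect equally growing defended and control cultures with identical doses of 0.001 to 0.01 phage per cell. Harvest after at least hundredfold control amplification, before the plateau, and titer cell-free samples on a defense-free host. Log protection is log10(control titer / defended titer). Evidence that liquid reveals stronger, more reproducible protection comes from one defense family, so compare both assays.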